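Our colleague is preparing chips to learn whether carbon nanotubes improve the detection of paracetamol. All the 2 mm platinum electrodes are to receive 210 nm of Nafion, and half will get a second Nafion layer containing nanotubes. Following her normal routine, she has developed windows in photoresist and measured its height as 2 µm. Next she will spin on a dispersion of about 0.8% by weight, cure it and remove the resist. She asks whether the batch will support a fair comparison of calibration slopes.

The telling detail is the 0.8% dispersion, which is only about 0.3% solids by volume. Dividing the intended dry thickness by that fraction gives 210 nm / 0.003, or about 70 µm of liquid. Her resist looks generous beside the finished coating, yet it would lie beneath the surface for most of the drying. The Nafion could then set as one membrane and take pieces of the pads with it on removal. Since the nanotube electrodes are patterned twice, differences in coverage could be mistaken for a nanotube effect.

I recommend reworking the lithography before she coats anything.

1. Replace the resist with 15–20 µm of AZ 4620 and reopen the windows. This is the change that matters most, because high walls should emerge early enough to divide the liquid into separate pools.
2. Combine one part 5% Nafion with five parts isopropanol. Alcohol can attack resist, but this mixture has been usable with thick layers.
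3. Spin at 750–1000 rpm, stopping after 3–10 seconds.
4. Promote bonding with 20 minutes in a 120 °C convection oven. The film should fall around 60–420 nm.
5. On a coupon that includes the smallest pads, verify that the cured resist comes off, and choose the solvent, soak time and agitation.
6. Profile the coupon for pad thickness and raised edges, and tally absent or joined pads. Tune dilution or speed to reach 210 nm within the pads. If Nafion crosses the walls, cut the amount deposited before lowering them.
7. Process the chips, repeat the sequence for the nanotube layer, and confirm coverage before comparing slopes.

The basis for this advice is one group's working devices at millimetre scale and above. The drying explanation is plausible, but no published comparison shows that 2 µm must fail. Any smaller pads would need their own check, particularly at widths near the resist height.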